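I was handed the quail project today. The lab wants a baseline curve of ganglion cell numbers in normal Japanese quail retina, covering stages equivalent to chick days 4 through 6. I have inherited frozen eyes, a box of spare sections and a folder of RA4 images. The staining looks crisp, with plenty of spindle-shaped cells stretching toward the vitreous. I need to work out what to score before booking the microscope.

First I must restain, so that I can score Islet1-positive nuclei lacking Prox1. In chick, the RA4 antigen and neurofilament-M appear temporarily in precursors of all retinal neuron types, so the existing images would probably inflate my curve. Those spindles could easily be amacrine or horizontal precursors, which travel in the same direction.

I'll use 10 µm sections from staged embryos at one central position, add DAPI, and count across the whole thickness in thin confocal planes. Prox1 will take out the horizontal cells that carry Islet1. My oldest samples also need choline acetyltransferase staining, because the earliest cholinergic amacrine cells have Islet1 without Prox1 and must come off the total.

All this rests on mostly qualitative colocalization in chick, so I have to validate it in quail. At each age I'll check that Islet1 stays separate from AP2α and compare it with Brn3a, remembering that Brn3a may miss some ganglion cells. I'll call the values estimates and stop at the day 6 equivalent, after which Islet1 becomes less selective.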